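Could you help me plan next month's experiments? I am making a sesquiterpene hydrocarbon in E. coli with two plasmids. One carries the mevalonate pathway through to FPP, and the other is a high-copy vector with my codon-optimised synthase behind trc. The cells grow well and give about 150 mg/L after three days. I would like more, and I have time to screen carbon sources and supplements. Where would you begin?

I would begin by moving the synthase behind T7. Even a construct like yours can leave the cell short of enzyme, and supplements are unlikely to cure that. Leftover FPP also inhibits mevalonate kinase, so extra synthase probably helps at both ends of the pathway.

First, obtain a DE3 lysogen of your strain to provide T7 RNA polymerase. Keep the upstream genes moderately expressed, using lacUV5 on p15A, and give the synthase its own ColE1-type T7 plasmid. Put your trc construct into the same host, with the same upstream plasmid, as the control.

Then run both at several IPTG concentrations, remembering that the inducer turns up both modules together. Sample the overlay daily for three days. Multiply its product concentration by the remaining overlay volume and divide by the aqueous volume to obtain titre.

You might triple your output, or you might gain only around 20%, as can happen with a plant enzyme. Experience is limited to a few synthases, so let your control settle it, and screen media with the winner.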